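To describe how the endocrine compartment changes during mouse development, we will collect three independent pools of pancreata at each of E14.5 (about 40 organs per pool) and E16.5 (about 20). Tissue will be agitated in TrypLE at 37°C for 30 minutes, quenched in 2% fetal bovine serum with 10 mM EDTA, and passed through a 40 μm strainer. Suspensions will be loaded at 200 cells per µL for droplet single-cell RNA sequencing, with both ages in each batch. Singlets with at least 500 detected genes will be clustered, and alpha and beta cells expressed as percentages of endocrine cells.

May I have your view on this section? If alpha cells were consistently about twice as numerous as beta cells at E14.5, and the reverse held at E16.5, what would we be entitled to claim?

You could claim that the endocrine compartment, as sampled, shifts from alpha cell to beta cell predominance between E14.5 and E16.5, with a roughly fourfold rise in the beta-to-alpha ratio.

Three independent pools per age provide replication, and including both ages in each batch protects against run effects. Dissociation may recover one cell type more efficiently, but a constant bias cancels in the fold change. It would have to change about fourfold between ages to create this result, which is implausible with identical handling.

These are proportions, so they do not show that alpha cells are lost or become beta cells. Both populations can grow, with beta cells accumulating faster.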